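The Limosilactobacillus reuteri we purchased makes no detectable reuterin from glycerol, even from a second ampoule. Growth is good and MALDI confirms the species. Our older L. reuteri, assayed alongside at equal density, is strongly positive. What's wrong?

You have most likely bought a strain that cannot make reuterin. Production requires glycerol dehydratase, encoded in the pdu-cbi-cob-hem cluster, which many L. reuteri strains lack, particularly rodent isolates. MALDI cannot see that difference, and a second ampoule has the same genotype.

1. Check for missing genes first. Look up the strain's origin and search its genome for pduCDE, or run a pduC PCR with your older strain as the positive control and 16S as a DNA control. If the genes are absent, no change of conditions will help.
2. If they are present, expression may be poor under your conditions. Grow anaerobically with about 20 mM glycerol, harvest in early stationary phase, wash, and incubate concentrated cells in 250 mM glycerol for one to two hours at 37 °C. Leave out glucose at this step, since it drives reduction of reuterin to 1,3-propanediol.
3. If that also fails, suspect an inactive dehydratase or defective synthesis of its B12 cofactor. Check the sequences for premature stops or frameshifts, since a broken gene can still give a search hit or PCR band. Adding B12 during growth may rescue a cofactor defect, but changing strain is usually quicker.

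If you simply need reuterin, use your older strain or order DSM 20016, an established producer. Ask for a replacement if yours was sold as a producer, and otherwise keep it as a handy negative control.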